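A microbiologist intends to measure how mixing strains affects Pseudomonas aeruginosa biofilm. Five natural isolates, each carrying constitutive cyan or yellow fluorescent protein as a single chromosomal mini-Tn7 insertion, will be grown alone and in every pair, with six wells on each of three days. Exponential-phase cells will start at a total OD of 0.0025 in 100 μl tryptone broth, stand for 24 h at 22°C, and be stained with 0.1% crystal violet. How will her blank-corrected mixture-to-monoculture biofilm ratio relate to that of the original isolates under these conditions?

The comparison depends on whether tagging changes either attachment or the way the isolates respond to one another. Mini-Tn7 normally inserts at a single intergenic site downstream of glmS, leaving genes intact, and it is stable without selection. She therefore needs no antibiotic in the assay, which matters because low antibiotic concentrations can themselves stimulate biofilm.

Constitutive fluorescent protein could impose a growth cost and shift the balance within a pair. Starting at OD 0.0025, the cultures will undergo roughly seven to nine doublings. Even a growth difference of one or two percent between the labels would move a 50:50 mixture by only a few percentage points. Both partners also carry similar constructs, and the same tagged strains supply the monoculture values, so a shared cost should largely cancel. To alter the ratio substantially, tagging would have to affect mixtures differently from monocultures, for example by changing antagonism between strains, and there is little reason to expect that from a single copy at this site.

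The labels should not affect the readout either. Crystal violet measures attached cells and matrix by absorbance near 590 nm, where these fluorescent proteins contribute essentially nothing.

Her blank-corrected ratio should therefore be about the same as that of the original isolates, within ordinary assay variation. Any clear increase or decrease on mixing can reasonably be attributed to the isolates' interactions under these conditions.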